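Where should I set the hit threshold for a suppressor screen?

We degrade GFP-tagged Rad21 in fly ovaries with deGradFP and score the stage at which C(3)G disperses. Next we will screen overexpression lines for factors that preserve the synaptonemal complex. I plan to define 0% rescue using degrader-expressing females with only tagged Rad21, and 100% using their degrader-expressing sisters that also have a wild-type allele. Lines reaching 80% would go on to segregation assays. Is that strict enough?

Fix the top of your scale first. Those sisters incorporate tagged Rad21 into chromosomes and then lose it, which can destabilize the complex even though null/+ females are normal. If they show half the full defect, your 80% threshold represents only 40% true rescue.

Define complete rescue with females that have only tagged Rad21 but lack the degrader. Keep the degrader heterozygous in the parent so that these siblings appear. Using mean disassembly stages, calculate:

Rescue (%) = 100 × (candidate − depleted) / (degrader-free − depleted).

Here, both candidate and depleted females express the degrader and have only tagged Rad21. Place the sisters with a wild-type allele on this scale as a partial-loss group.

Before screening, confirm normal initial assembly. Also check that the degrader-free females agree with uninduced null/+ females and with females expressing the degrader alongside only untagged Rad21. Score roughly 30 ovarioles per genotype.

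An intermediate phenotype is not seen consistently across labs and may depend on tagged protein abundance. Measure it in your stocks, then set the threshold.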